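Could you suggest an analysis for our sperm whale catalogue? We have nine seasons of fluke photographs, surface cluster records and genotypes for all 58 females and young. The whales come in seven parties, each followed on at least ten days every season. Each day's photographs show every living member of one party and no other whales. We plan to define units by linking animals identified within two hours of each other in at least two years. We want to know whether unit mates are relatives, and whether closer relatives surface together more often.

Your plan is sound. That rule causes trouble when links accumulated over many years join whales that often live apart, such as two units gradually merging or two matrilines that frequently separate. Such records need a year-by-year examination before membership is fixed. Your whales, however, appear as one complete party every day, with no outsiders, and every season is well covered. There are no links between parties to accumulate and no separations to conceal, so you can pool the nine seasons.

1. Apply your rule without consulting the genotypes, so that kinship cannot influence membership. It should return the seven parties.

2. Build one matrix of pairwise relatedness and another scoring each pair as 1 for the same unit or 0 for different units. Correlate them, then shuffle whale identities in one matrix many times, moving rows and columns together, to obtain a null distribution. Report mean relatedness within and between units alongside the test.

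3. Measure association within each unit. All seven qualify because every adult female is genotyped. Count whales as together when they share a coordinated surface cluster, within about 40 metres. For each pair, divide the periods spent in the same cluster by the periods in which both were identified. Treat any zero denominator as missing.

4. Remove pairs consisting of a mother and her dependent calf, since their close kinship and constant company could produce a correlation on their own. Keep each calf's other pairs.

5. Test association against relatedness by permuting identities within each unit. Do this with two-hour periods and again with daily periods.

6. Where you find a correlation, compare the preferred companions with the genetic mother-offspring clusters to see whether it reflects maternal families surfacing together.

Your units average about eight whales, so power will be limited. A nonsignificant result in a small unit is weak evidence that kinship does not matter.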